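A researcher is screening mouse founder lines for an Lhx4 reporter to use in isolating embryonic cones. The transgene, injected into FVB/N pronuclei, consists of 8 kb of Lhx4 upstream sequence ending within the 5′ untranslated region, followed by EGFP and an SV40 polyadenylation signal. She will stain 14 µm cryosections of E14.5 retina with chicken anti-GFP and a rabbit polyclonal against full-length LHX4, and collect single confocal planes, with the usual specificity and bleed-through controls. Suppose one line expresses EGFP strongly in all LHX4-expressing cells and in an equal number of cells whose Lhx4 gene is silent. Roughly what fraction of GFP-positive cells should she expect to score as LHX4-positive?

Let N be the number of cells expressing endogenous LHX4. All are GFP-positive, as are another N cells whose Lhx4 gene is silent, giving 2N green cells. The true fraction is therefore N/2N, and what remains is to decide whether staining will report it faithfully.

First consider whether the transgene makes anything the LHX4 antibody could recognise. A polyclonal against the full-length protein could detect an amino-terminal fragment fused to EGFP, making even ectopic cells appear double-positive. Here, however, the Lhx4 sequence ends within the 5′ untranslated region, before the start codon. The construct encodes no LHX4 epitopes, so the two stains provide independent readouts, however many copies have integrated.

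Next, the antibody might also recognise the closely related LHX3. To raise the fraction appreciably, that protein would have to be present in many of the ectopic green cells and the cross-reaction would have to escape her specificity controls. Nothing stated suggests either. The FVB/N background brings the rd1 mutation along with its conveniently large pronuclei, but the resulting photoreceptor degeneration is postnatal and will not remove cells at E14.5.

Finally, LHX4 is nuclear, whereas EGFP fills the cell, so an optical plane could catch a green process and miss its nucleus. Untagged EGFP also enters nuclei freely, though, and strong expression makes the cell bodies easy to identify. Ordinary scoring of nuclear profiles treats both populations similarly, while single confocal planes largely prevent overlapping neighbours in a 14 µm section from being mistaken for one double-positive cell.

None of these effects should materially change the arithmetic. She can confidently expect about half of the GFP-positive cells, roughly 50%, to score as LHX4-positive.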